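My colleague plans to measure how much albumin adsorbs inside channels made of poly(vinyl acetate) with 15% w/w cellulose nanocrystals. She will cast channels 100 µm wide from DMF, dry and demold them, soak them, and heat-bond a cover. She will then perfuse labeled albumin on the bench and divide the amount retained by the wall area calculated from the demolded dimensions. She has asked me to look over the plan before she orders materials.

Press the dried film while it is still on its mold, between PTFE sheets at 90 °C for one hour. Without this step, these channels lose at least half their depth during soaking and bonding. Her calculated wall area would be too large, and the albumin would experience more shear than she intended. Pressed channels start shallower but keep their shape, so their dimensions remain meaningful. The collapse that calls for narrower channels occurs in implants. For this bench assay, she should keep the 100 µm width and add the pressing step.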